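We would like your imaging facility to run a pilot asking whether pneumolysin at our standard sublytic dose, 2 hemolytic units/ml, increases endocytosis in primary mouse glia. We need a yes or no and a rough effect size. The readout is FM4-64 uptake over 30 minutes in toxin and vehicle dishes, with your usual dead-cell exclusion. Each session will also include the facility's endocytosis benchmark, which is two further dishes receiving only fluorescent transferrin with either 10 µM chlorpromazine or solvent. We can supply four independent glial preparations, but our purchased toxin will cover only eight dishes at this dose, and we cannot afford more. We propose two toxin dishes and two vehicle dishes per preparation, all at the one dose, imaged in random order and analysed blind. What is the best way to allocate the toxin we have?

Eight toxin dishes across four preparations give me four biological comparisons, however many cells we image. Primary glia vary from one preparation to the next, so I want all four represented, each against its own vehicle. The real choice is whether the second toxin dish in each would be better spent on something else.

I could use it for another dose, but you are asking about your standard one, and a thin dose series would weaken that answer. I could combine toxin with chlorpromazine, but that asks which pathway is involved, and a failure to block would say little because membrane repair can use routes that do not need clathrin. Chlorpromazine also partitions into membranes and could alter both toxin action and FM4-64 behaviour. That cannot confound the present design, since the benchmark dishes receive neither toxin nor FM4-64. They cost you no toxin and show whether we can detect a change in uptake that day.

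My more serious concern is that pneumolysin pores are wide enough to admit FM4-64, which could then stain internal membranes without any endocytosis. The sublytic dose and dead-cell exclusion remove much of that risk, although a cell can open briefly and reseal. An exclusion dye such as propidium iodide is similar in size and charge to FM4-64, so I would expect it to flag substantial leakage, provided it is present while the pores are open.

Drift during a session and selective choice of cells could also create a difference, but random order and blind analysis address those. That leaves ordinary variation between dishes, which is exactly what your duplicates help to average out. Four toxin-to-vehicle ratios should reveal a large, consistent increase and give its rough size, though a small effect may remain unresolved.

I am fairly confident that your allocation is the best use of the toxin. I would run two toxin and two vehicle dishes per preparation at the single dose, keeping the exclusion dye in the bath for the full 30 minutes.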